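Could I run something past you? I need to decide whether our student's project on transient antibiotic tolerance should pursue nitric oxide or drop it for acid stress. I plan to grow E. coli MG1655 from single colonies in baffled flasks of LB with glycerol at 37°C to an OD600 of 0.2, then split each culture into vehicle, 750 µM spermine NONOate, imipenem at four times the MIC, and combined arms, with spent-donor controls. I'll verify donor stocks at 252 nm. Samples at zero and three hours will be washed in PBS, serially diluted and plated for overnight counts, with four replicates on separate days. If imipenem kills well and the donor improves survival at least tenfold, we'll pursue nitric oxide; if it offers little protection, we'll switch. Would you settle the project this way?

Imipenem kills cells that are actively building their walls, so nitric oxide would be expected to protect mainly by halting growth. A negative result can therefore settle the project only if the donor actually holds growth back during the antibiotic exposure.

Several possible artefacts are already covered. Spent donor accounts for spermine and nitrite, absorbance at 252 nm verifies the stock, and washing limits antibiotic carryover. Imipenem is somewhat unstable, but requiring good killing guards against an inactive drug. None of these checks establishes that the cells stop growing.

The medium matters here. Sustained arrest by nitric oxide is most readily produced in cells that must respire and make their own amino acids, because it inhibits terminal oxidases and damages iron-sulfur enzymes, including one needed for branched-chain amino acid synthesis. LB supplies those amino acids and bypasses much of the lasting damage, and adding glycerol does not restore that dependence. Respiratory inhibition can still occur, but it reverses as nitric oxide disappears. The donor has a half-life of roughly forty minutes at 37°C near neutral pH, leaving only a few percent after three hours. Meanwhile, baffled flasks promote loss of the gas and supply oxygen for its detoxification by Hmp. Cells could therefore pause briefly, resume growth and be killed before the only post-treatment sample. Tenfold protection would be informative, but little protection could simply reflect these culture conditions, even with every control behaving properly.

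The project should be decided after two changes. First, grow and challenge the cells in minimal glycerol medium without amino acids, using four times the MIC measured in that medium. Second, follow optical density in the donor-only arm and time an additional survival count to fall within the observed arrest. A switch to acid stress is then justified if imipenem kills well and arrested cells gain little protection. There is fairly high confidence that the original design risks a false negative, although tenfold protection under the revised conditions remains uncertain.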